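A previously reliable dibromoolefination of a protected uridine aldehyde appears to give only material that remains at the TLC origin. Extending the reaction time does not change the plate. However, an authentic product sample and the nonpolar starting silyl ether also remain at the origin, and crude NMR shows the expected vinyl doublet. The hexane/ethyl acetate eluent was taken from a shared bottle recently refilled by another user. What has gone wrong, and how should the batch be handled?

The eluent is almost certainly wrong, and the reaction has probably worked. Authentic product and the silyl ether cannot both have become polar, and the vinyl doublet shows that dibromoalkene has formed. Most likely the bottle was refilled with plain hexane or a mixture containing far too little ethyl acetate.

Make up 10 mL of your usual eluent from the original solvent containers, and use a clean tank. Run the crude, the authentic product, the silyl ether and a co-spot.

- If the standards return to their usual positions, the shared bottle was at fault. Label it, take it out of use and tell whoever refilled it, since other people's columns may be affected.
- If they stay put, try neat ethyl acetate from an unopened bottle, in case the stock itself was mislabelled.
- If that also fails, try a new box of plates, and dry the spots well before developing.

Work the batch up now, since longer exposure to the phosphorus reagent and any HBr risks losing silyl groups. Quench with cold saturated bicarbonate, extract with dichloromethane, wash with brine, dry and concentrate below about 35 °C. If it is already worked up, keep it in the freezer until you can column it. There is no reason to add more reagent on the evidence of those plates.

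Use the crude NMR to judge conversion by integrating the vinyl doublet against all the anomeric signals. Check for remaining aldehyde near 9.7 ppm, bearing in mind that its hydrate will not show there. An internal standard such as trimethoxybenzene will give you a yield if the extra reaction time worries you.

Then purify as usual with freshly mixed solvent. Triphenylphosphine oxide will account for a strong, slow-running UV spot even on a good plate, and a short silica plug removes much of it. If you have already loaded a column using the suspect bottle, the product should still be at the top, so switch to the correct eluent and keep all the fractions.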